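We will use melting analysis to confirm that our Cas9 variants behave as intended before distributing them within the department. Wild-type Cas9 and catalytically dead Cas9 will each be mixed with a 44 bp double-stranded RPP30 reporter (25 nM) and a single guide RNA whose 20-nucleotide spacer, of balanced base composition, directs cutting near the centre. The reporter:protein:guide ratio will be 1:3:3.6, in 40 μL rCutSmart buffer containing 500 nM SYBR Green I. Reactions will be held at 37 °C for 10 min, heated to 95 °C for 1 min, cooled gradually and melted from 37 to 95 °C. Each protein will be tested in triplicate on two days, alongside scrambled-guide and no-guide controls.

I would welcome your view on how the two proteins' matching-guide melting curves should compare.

I expect 75 nM active Cas9 to cut much of the 25 nM reporter within ten minutes. Heating then denatures the protein and releases the DNA, so the melt should reflect fragment length without interference from bound Cas9.

If I imagine getting a misleading result despite good controls, my first suspect is the matching guide. At 90 nM it outnumbers the reporter, and neither the scrambled nor the no-guide control would reveal it pairing with the target strand. Could it give dead Cas9 a false low-melting peak? It offers only 20 base pairs against the complementary DNA's 44. With balanced composition and gradual cooling, the full duplex should form first, at a temperature where the hybrid is unstable. Any hybrid that did form would leave long unpaired flanks from which the DNA strand could displace it. A 3.6-fold excess is far too small to overcome that advantage. The guide could compete for the short PAM-distal cleavage product and reshape its peak, but that requires cutting to have happened already.

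My other concern is that a misfolded dead Cas9 preparation would look just like a good one, since both leave the DNA intact. I have no reason to suspect this stock, and it wouldn't change the expected curves, but it limits what they certify.

I therefore expect wild-type Cas9 to lose most of the intact peak and give a lower-melting peak, or two overlapping peaks, from fragments of about 22 bp. The shift should be roughly 10 °C, depending on sequence, with any uncut reporter remaining at the original position. Dead Cas9 should retain the full-length peak and closely resemble the scrambled and no-guide controls. That confirms cutting by one protein and no detectable cutting by the other. If colleagues need the dead variant for binding, I would add a gel shift.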